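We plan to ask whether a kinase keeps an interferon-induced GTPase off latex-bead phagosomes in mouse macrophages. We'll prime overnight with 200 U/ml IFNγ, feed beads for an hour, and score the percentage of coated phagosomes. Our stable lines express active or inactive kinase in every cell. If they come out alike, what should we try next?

Many people would blame untransfected cells for diluting the effect, but all of yours express the construct.

I would look at how hard you are driving the system. Once a response has levelled off, the process behind it can weaken considerably without moving it. In prostate cancer cells on an androgen blocker, harsh stress conceals the delay in stress granule formation caused by receptor knockdown, probably by overriding the receptor's contribution.

Your priming may likewise make more GTPase than the kinase can deal with, and a phagosome with half its coat still scores as coated. You could abandon a real regulator. At parasite vacuoles in fibroblasts, 200 U/ml can mask inhibition that shows near 0.3 U/ml. For your macrophages this is only a suspicion, and the window needs finding afresh.

Before accepting a negative, give control cells 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. Compare the lines on the rising part of the loading curve, including the lowest dose with reliable signal, and check that their GTPase levels match. Locate beads by transmitted light, then measure background-subtracted intensity around each at a fixed, unsaturated exposure. Masking should appear as a gap that closes as IFNγ rises.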